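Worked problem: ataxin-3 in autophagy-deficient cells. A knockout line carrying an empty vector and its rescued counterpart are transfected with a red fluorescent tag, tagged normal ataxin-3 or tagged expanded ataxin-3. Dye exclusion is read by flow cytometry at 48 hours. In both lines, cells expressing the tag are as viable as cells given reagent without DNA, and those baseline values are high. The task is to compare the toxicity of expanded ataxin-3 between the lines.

Each viable fraction in such an assay reflects several burdens: the reagent, the effort of expressing a foreign protein, and the properties of that particular protein. Division by the tag control is intended to remove the first two.

This misleads when a line with weak proteostasis is killed by the tag itself. Its denominator is then depressed, so the line appears more tolerant than it is. Here, however, the tag costs neither line any viability relative to reagent alone, and this was established in the very derivatives being compared. The conventional calculation is appropriate, and has the advantage of comparing transfected cells with transfected cells.

Gate on tag-positive cells and find the viable fraction, V. For each line and independent experiment, calculate V(expanded)/V(tag) and V(normal)/V(tag). Compare these ratios between lines, reporting their variation across experiments.

A higher ratio for expanded ataxin-3 in the rescued line indicates protection by the restored gene. Toxicity can be attributed to the expansion to the extent that the expanded protein lowers survival more than the normal one.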